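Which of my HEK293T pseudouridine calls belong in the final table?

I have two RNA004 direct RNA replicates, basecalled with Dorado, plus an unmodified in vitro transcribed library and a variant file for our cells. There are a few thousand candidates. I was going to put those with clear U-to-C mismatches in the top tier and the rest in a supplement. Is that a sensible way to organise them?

That would demote many real sites. The miscall was useful on RNA002, but RNA004 largely removes it, and even a fully modified position can show just a few percent mismatch. Build the table this way.

1. Drop variants and require 20 valid reads, meaning reference matches classified as modified or canonical. Leave C calls out, since they can reflect variants or mismapping.
2. Find the false-positive rate for each site's centred reference 9-mer in your unmodified library, using identical models and thresholds.
3. Rank by modified reads divided by valid reads, minus that rate, keeping scores of at least 20%.
4. Flag thin coverage, low-complexity sequence and other putative modifications within five bases. Test high-mismatch sites with little Dorado signal separately.
5. Fill the top tier only with passing sites supported independently, for example by HEK293T chemical mapping. Replicate agreement is not validation, and absence from a map is not disproof.

Labs report mixed results and few contexts have been verified, so try important sites in matched modified and unmodified oligonucleotides.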